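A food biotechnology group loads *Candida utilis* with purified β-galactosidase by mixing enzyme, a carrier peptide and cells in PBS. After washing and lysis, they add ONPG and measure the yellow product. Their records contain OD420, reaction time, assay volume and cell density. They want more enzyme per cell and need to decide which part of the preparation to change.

Start from the color. Product accumulates in proportion to active enzyme and time, so activity per amount of cells is

A = OD420/(minutes × assay volume in mL × OD600).

Lysate contains both internal and surface enzyme. To isolate the internal part, treat cells before lysis with 1% trypsin in PBS for five minutes at 37°C, wash, and compare against a peptide-free control. A standard curve converts A into enzyme amount.

If the wall limited entry, removing it would raise A. With Xfect as carrier, however, intact cells and spheroplasts acquire similar activity, in both *C. utilis* and *Saccharomyces cerevisiae*. The wall therefore isn't the main bottleneck, despite the cargo's 465 kDa, although small effects remain possible.

What does move A is the suspension buffer, along with growth phase. Hence, harvest YPD cultures in early log, below OD600 1, and suspend them intact in 10 mM MES, pH 6.0, without salt. Add complexes preformed for 30 minutes and incubate for an hour. Expect A to more than double over the standard PBS procedure. Since A also depends on catalytic rate, measure free enzyme in both buffers.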